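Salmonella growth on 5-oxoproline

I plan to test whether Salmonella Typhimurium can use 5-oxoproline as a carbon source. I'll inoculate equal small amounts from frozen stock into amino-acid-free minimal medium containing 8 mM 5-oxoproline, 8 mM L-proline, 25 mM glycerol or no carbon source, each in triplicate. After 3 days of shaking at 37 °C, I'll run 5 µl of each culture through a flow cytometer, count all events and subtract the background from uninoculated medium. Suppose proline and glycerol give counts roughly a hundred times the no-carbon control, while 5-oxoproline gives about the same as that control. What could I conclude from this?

The proline and glycerol cultures show that the inoculum is viable, the medium supports growth and the cytometer detects it. Proline is a particularly useful comparison because it supplies the same five carbons per molecule at the same concentration. Although 5-oxoproline is more oxidised, efficient use should still give a yield of the same order, far above the control.

Carryover from the frozen stock deserves consideration, since glycerol cryoprotectant and residual broth could feed every culture. To hide growth on 5-oxoproline, however, that background would need to approach the yield from the added substrate. The hundredfold gap between the positive and no-carbon cultures shows that it does not. Even a few percent of the proline yield would be noticeable.

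Acidification is another possibility if 5-oxoproline is added as the free acid. Ordinary minimal media contain tens of millimolar buffer, so 8 mM acid would lower the pH by roughly half a unit, well within the growth range of Salmonella. Preventing growth for three days would require an unusually weak buffer. Clumping could also reduce event counts, but it would have to conceal nearly a hundredfold increase and happen to leave the count at the control level, which is unlikely.

The supported conclusion is that this strain does not detectably grow on 8 mM 5-oxoproline as its sole carbon source within three days at 37 °C in this medium, although it grows on proline and glycerol. This does not show that it cannot take up or metabolise the compound, use it as a nitrogen source, or consume it alongside another carbon source.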